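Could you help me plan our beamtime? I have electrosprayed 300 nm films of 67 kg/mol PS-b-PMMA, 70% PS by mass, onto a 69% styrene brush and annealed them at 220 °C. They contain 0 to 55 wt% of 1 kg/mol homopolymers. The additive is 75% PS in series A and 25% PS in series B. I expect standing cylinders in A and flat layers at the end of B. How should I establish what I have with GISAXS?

Your patterns will arise from whichever arrangement the whole blend favors at the substrate. Very short chains probably collect there because chain ends prefer a hard wall. At high loading, that can reverse both of your expectations, which come from neat copolymers.

Start with morphology. Total PS is (1 − h)f + hs, where h is the homopolymer mass fraction and f and s are the PS fractions of the copolymer and additive. At h = 0.55, A gives 0.73 and B gives 0.45. Lamellae take over below roughly 0.45–0.6, depending on the additive ratio, so A should be cylindrical and B lamellar.

Next, consider loading. Expect poorly ordered, randomly oriented cylinders below h = 0.2 and the best order around 0.5–0.6. Disorder starts near 0.5 with PMMA alone and 0.7 with PS-rich additions, so watch the end of B.

Most importantly, ask which homopolymer each orientation keeps off the substrate. Horizontal cylinders in A exclude the scarce PMMA but compensate by covering a PS-rich brush with PS. Flat layers in B would exclude abundant PMMA homopolymer, while standing lamellae admit both additives. **Predict horizontal cylinders in A and mostly vertical lamellae in B.**

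Then test this in order:

1. Track the primary peak q* upward from low loading, since the brightest reflection may change identity.
2. In A, look for a dominant in-plane peak near (√3/2)q*. It inflates 2π/q by about 15% without any swelling.
3. In B, look for in-plane peaks at integer multiples of q*. A ring means random material, and flat layers can hide behind the beamstop.
4. Image cross sections down to the brush. Hexagonal dots on top of A could be spheres.

Substrate enrichment is inferred, and the evidence covers only one copolymer, brush and thickness. Your conditions fit, but check afresh if you change them.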